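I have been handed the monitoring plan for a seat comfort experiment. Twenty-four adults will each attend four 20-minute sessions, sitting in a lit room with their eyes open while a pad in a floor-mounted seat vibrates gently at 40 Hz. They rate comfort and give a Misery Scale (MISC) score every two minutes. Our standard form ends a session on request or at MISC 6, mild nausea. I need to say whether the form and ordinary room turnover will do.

My first question is whether anything here will drive motion sickness. A cutoff of 6 becomes a problem under sustained provocative motion, such as strong, slow oscillation without vision. There, mild nausea can turn into retching or vomiting within half a minute, sometimes after a plateau, and I would have to stop earlier or treat vomiting as expected.

But this pad runs at 40 Hz. Sickening oscillation lies mainly below about 1 Hz, and a gentle buzz in a fixed seat is far outside that range. People are also looking at an ordinary stationary room, so there is no moving scene to provoke them. The stimulus behind that abrupt escalation is absent, and the standard form is appropriate.

I will go ahead as follows.

1. I will complete the routine check of vibration level and duration against our exposure limits, as for any seat test.
2. I will take a baseline rating and rebook anyone who arrives unwell, so that an existing headache or upset stomach is not attributed to the pad.
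3. I will collect both ratings every two minutes, with the usual instruction that people can speak up or leave whenever they like.
4. I will end a session on request or at a score of 6 or higher. Anyone who feels ill can rest with a member of staff until recovered.
5. I will take a closing rating once the pad is off and record any adverse events by person and session.

The consent sheet can describe the discomforts that fit this exposure, such as temporary tingling or numbness. Vomiting rates for provocative motion do not apply, so I have no reason to budget extra cleaning time or cut sessions short at a lower score. I will approve the form and book the room with normal turnover.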